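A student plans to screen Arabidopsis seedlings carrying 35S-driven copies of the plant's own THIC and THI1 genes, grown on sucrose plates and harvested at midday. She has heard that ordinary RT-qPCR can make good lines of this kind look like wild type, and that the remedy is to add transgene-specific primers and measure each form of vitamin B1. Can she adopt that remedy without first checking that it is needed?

**1. Can she go straight ahead?**

Yes. In such seedlings, both transcript totals can stay near wild type while free thiamin rises more than tenfold. Transgene-specific RT-qPCR reveals the expression that totals miss.

**2. Why would totals stay flat?**

They count native and transgene transcripts together, and the plant probably compensates by making less from its own copies.

**3. Which lines should she keep?**

She should run both assays for each gene, confirm that wild type gives no transgene signal, and retain the expressers. Expression does not guarantee yield, so she should choose among them by individually measured thiamin, thiamin monophosphate and thiamin pyrophosphate.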